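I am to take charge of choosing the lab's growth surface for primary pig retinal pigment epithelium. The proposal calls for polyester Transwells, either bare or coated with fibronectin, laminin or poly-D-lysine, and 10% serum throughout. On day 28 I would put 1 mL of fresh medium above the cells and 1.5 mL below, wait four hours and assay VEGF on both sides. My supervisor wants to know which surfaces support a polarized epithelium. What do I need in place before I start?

Above all, I need a direct look at the membranes. Under these conditions the four-hour basal:apical VEGF ratio hovers around one on laminin, with plenty of scatter, and tips apically on poly-D-lysine. Bestrophin-1 (BEST1) is nevertheless basolateral on all four surfaces. Since bare inserts more often secrete with a basal bias, the proposal as written could have me discard coatings that do polarize the cells.

I will work in this order.

First, I will measure transepithelial resistance and photograph the monolayers on day 28.

Second, I will collect the medium and express VEGF as amounts. With my volumes, matching concentrations mean 1.5 times as much below as above.

Third, if the amounts are still even and we want to pursue secretion, I will try pairing four-hour and 24-hour collections on the same coated and bare inserts. That is only a first thing to try. The coating might hold VEGF, or the window might be too brief, but the cells could also be sending less of it basally.

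Fourth, before ruling anything out, I will stain 10 µm cryosections for BEST1 and image them at 63×. I am looking for (basolateral intensity/area) ÷ (apical intensity/area) to exceed one. The index won't tell many surfaces apart, so it goes next to VEGF in the report, with resistance and morphology guiding my choice.

I also want to add the condition I expect us to use: 20 µg/mL laminin at 100 µL/cm², with serum cut from 10% to 5% three days after seeding. That gives around triple the final resistance of laminin in 10%. About one culture in five won't become confluent, so I need spares, and BEST1 still needs confirming at that serum level. Once it passes, with a sound barrier and good cell shape, that is the condition I will recommend.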